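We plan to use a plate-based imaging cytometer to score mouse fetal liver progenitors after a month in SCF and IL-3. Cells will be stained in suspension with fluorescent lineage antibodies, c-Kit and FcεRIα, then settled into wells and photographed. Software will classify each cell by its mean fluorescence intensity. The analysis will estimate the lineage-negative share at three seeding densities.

Thresholds will come from wells given the entire panel, with lineage antibodies replaced by controls matched for isotype, fluorochrome and concentration. Month-old IL-3 cultures accumulate mast cells, whose nonspecific antibody uptake would look lineage-positive beside wells that simply omit those antibodies. All comparison wells will receive titrated heparin with Fc block to suppress binding, and each density's threshold will lie above its dim isotype population. Support for this is qualitative and comes from flow cytometry, so we will check an isotype well without heparin and confirm that fresh marrow positives remain detectable.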